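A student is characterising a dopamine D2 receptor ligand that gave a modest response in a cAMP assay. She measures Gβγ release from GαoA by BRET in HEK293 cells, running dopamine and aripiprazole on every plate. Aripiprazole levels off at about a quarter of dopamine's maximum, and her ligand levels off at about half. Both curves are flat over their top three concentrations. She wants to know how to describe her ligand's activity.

When D2 receptors couple efficiently to GαoA, spare receptors can let even very weak agonists match dopamine's maximum, so plateaus cannot rank efficacy. Here, however, the weak agonist aripiprazole reaches only a quarter of that maximum, which shows that weak activation does not saturate the sensor. The student should read the plateaus as usual. Her ligand is a partial agonist in this system, with a maximum about half of dopamine's and greater efficacy than aripiprazole. Findings on amplification differ between laboratories, so she should recheck this control whenever she changes cells.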